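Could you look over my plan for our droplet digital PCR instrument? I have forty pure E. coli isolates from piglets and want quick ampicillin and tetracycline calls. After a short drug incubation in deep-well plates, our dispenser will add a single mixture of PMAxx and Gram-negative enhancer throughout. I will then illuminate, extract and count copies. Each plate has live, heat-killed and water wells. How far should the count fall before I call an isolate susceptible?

Settle the dispenser mixture before choosing a cutoff. Enhancer can let dye silence resistant E. coli once they have encountered ampicillin, and counting droplets cannot recover that signal. Your drug-free wells would still look perfect. Tetracycline poses the reverse risk, since susceptible cells may retain their counts unless enhancer is present.

1. Give each drug a pilot plate containing known resistant and susceptible strains, both exposed and unexposed. Retain your existing controls.
2. Start near 10^7 CFU/mL, using ampicillin at 16 µg/mL or tetracycline at 8 µg/mL for 30 minutes at 37°C.
3. Prepare undyed wells and wells with 25 µM PMAxx, with and without 1× enhancer. Keep them dark for 10 minutes, then illuminate on ice for 10.
4. Divide dyed by undyed copy concentrations. Choose the mixture that keeps the exposed resistant ratio near the live ratio while the susceptible ratio drops, and put your cutoff between them.
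5. Put both exposed strains on every later plate. If either fails, mark the calls indeterminate and repeat.

You will probably need two reservoirs, with enhancer only in the tetracycline one. That expectation has little strain coverage behind it, so validate your droplet calls by broth microdilution.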